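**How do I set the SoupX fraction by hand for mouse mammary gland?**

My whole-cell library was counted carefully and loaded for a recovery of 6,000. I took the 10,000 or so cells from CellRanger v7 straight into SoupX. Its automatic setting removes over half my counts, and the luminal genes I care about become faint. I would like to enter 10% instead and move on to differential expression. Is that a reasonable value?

Check why you have 4,000 more cells than you loaded for before choosing any value. If they are mostly empty droplets or dying cells, they can drive the estimate up severalfold. Typing in 10% would leave them in your data and replace the estimate with a guess.

Make a log-UMI histogram of the called barcodes. If it has a separate lower peak, the key fix is to rerun CellRanger with `--force-cells=7200`, a fifth above your target. A remnant of that peak should remain as a sign that you have kept the good cells. Otherwise, increase the number.

Then filter at the dip, choosing it afresh for any other library. Cluster the low barcodes with the rest before deleting them, and spare any with their own markers, because real RNA-poor cells can sit there too.

Recluster and rerun `autoEstCont`, keeping the raw matrix complete. Whole cells usually land at or below 10%. This fix is not widely validated, so see whether caps of 6,600 and 7,800 agree before you run `adjustCounts`.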